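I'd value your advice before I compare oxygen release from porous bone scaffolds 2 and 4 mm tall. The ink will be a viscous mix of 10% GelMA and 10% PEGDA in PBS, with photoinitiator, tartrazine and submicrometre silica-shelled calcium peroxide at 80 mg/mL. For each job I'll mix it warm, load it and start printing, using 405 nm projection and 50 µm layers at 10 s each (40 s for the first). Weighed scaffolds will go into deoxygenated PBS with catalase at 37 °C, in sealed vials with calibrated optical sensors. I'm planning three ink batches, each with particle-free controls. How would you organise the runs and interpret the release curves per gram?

I'd expect similar total oxygen per gram from both heights, since the ink is the same. With open pores the curves should nearly overlap, while slower release from the taller scaffold would suggest longer transport paths.

That assumes equal loading, so could particles settle during the longer print? Your 40 and 80 layers need about 7 and 14 minutes of exposure. Even a 1 µm particle, in ink only ten times as viscous as water, sinks at roughly 0.1 µm per second. That is around 0.1 mm per print, or a few tenths allowing for lift time, and smaller particles move less. With freshly mixed ink stirred by the platform, this is negligible.

Print both heights and their controls from each batch, randomise the order, and standardise washing, weighing and time to sealing. Convert readings to micromoles, including any headspace, subtract the matched control and divide by mass. Compare initial rates and plateaus within batches, with n = 3. You can then read differences in the per-gram curves as effects of scaffold height.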